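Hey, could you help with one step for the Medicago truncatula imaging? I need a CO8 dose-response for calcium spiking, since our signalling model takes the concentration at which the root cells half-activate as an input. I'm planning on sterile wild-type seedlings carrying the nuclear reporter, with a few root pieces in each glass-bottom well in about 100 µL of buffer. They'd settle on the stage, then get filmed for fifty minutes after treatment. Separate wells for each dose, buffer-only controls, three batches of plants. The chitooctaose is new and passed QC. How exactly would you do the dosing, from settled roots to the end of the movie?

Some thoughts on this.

A half-activation concentration is only useful to the model if the cells actually experience the nominal dose. The simplest method would be to add a concentrated aliquot to each well and film, so the issue is whether that concentration would last fifty minutes.

Quality control makes contamination of the starting material with shorter oligomers unlikely, and sterility removes microbial degradation. Separate wells prevent desensitisation from earlier doses, while buffer controls reveal responses to handling. None of these addresses what the root itself does to the ligand.

Plant roots secrete chitinases, and cut tissue can release more. Several pieces settling in 100 µL could build up appreciable activity, and at nanomolar doses there is very little CO8 to consume. Cleavage also produces shorter oligomers such as CO4 and CO5, which themselves trigger nuclear spiking in Medicago. A static well could thus give a clean curve that describes a declining, changing mixture. The rate of loss is uncertain, but the risk is credible enough to determine the dosing method. A single wash would help only until more enzyme was released.

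The best plan is gentle continuous perfusion. Secure the roots, let them settle under flowing buffer, and record a ten-minute baseline. Switch to CO8 freshly diluted to its final concentration, exchanging several well volumes within the first minute, then maintain roughly one well volume per minute to waste for the full fifty minutes. Half-log steps from about 0.01 nM to 1 µM are a reasonable starting range. Controls should receive the same switch, flow and solvent. Fit the fraction of spiking nuclei against dose, treating wells within batches as replicates.

As one check, repeat a dose near the midpoint at double the flow. An unchanged response would support using the fitted value, whereas a stronger one would indicate remaining depletion and call for faster flow.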